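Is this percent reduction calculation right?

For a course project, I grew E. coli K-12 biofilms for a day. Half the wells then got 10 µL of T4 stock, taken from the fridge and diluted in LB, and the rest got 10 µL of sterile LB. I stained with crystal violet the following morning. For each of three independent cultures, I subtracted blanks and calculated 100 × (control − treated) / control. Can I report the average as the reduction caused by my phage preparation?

Yes, you can. This calculation can mislead when the control wells receive heat-inactivated phage stock. That material sometimes increases biofilm on its own, and the larger denominator then flatters removal or hides stimulation by the live phage. Your controls received sterile LB at the same volume as the treatment, so you already have the right baseline and nothing needs correcting.

Go ahead with one percentage per culture, then report the mean, the standard deviation, and the three individual values. Your sample size is three, however many wells you filled. A positive value means less attached biomass than in the LB wells, and a negative value means more. State the dose and exposure time, and keep the words "phage preparation," since the comparison covers everything in the stock.

Should a later project include heated stock, keep dividing by the LB wells and list it as another treatment. Experience with it varies from lab to lab, so you would check whether it reads about the same as LB. Your present analysis can stand as it is.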